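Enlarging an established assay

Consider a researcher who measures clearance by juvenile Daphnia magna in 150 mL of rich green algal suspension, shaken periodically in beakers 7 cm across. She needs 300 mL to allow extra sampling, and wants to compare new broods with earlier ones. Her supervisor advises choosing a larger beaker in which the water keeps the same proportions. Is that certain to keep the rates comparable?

No. It is the right thing to try first, but preserving proportions has not been demonstrated to preserve clearance, and the water still becomes both deeper and wider.

Ignoring shape does change the rates. Adding a few centimetres of depth at the same diameter lowers clearance, while adding width at the same depth generally raises it. Agreement in oxygen and grazer-free algal density offers no protection.

To double the volume, multiply both dimensions by 1.26. Water 7 cm wide and 3.9 cm deep becomes about 8.8 cm wide and 4.9 cm deep. Next, state how large a discrepancy would affect the conclusions. Measure clearance in the old and new beakers in one session, with six grazed and six ungrazed replicates of each, holding body size, stocking density, food, light and mixing equal.

Accept the larger beaker if the confidence interval for the difference excludes a discrepancy that large. Replicate further if it is indecisive. If the setups differ materially, retain the original for comparisons with earlier broods, or include geometry as a factor.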